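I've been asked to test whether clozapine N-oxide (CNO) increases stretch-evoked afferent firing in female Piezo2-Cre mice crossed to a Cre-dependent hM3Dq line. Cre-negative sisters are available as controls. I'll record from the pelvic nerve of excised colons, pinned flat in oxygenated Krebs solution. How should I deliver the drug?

CNO might have effects of its own, but the sisters will reveal those. More interesting is the reliance on one marker, which can recruit unwanted populations, much as an astrocyte antibody brings neuronal material into a cell sort. In living females of this cross, CNO causes dyspnea or death, probably through lung afferents. Low and intrathecal doses offer no established window, hence the need for colon-restricted expression and male positive controls.

That hazard requires a breathing animal to meet the drug. My preparation is an isolated colon and its nerve, so I can keep the cross and use ordinary bath application. I'll record baseline stretch responses, superfuse CNO, repeat the same stretches, and compare the change between genotypes.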